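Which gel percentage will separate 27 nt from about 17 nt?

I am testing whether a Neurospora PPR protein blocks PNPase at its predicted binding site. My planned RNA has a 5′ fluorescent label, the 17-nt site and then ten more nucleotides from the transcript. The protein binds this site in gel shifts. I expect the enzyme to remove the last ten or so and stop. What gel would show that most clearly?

A 15–20% denaturing polyacrylamide gel will do, but that product may never form. Ten spare nucleotides can be enough for PNPase to engage and chew through the bound site, apparently dislodging the protein on its way.

For a first test, make the site the 3′ end of the molecule, allowing one extra nucleotide at most and leaving a free hydroxyl. Then measure how much starting band remains:

Survival = full-length signal with protein and PNPase ÷ full-length signal with protein only.

Protection may well be incomplete. Believe it if more protein gives more survival, the RNA disappears with BSA instead, and your protein fails to rescue a nonbinder of comparable size and composition. Before abandoning the site over a blank lane, verify binding to the shortened RNA.

This design cannot locate the protein's edge. For that, try yeast Dis3 on another RNA with roughly 9 nt before the site and 12 nt after it, and look for 29–31 nt.

Reports vary and the evidence is limited. Some proteins do stop PNPase on tailed RNA, so compare both versions yourself.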